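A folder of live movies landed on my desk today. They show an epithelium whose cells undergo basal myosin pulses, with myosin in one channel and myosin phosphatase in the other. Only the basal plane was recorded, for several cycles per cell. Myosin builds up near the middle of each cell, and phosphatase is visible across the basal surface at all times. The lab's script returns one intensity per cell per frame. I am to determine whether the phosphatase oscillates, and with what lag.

The phosphatase is already spread over the basal surface between pulses. A myosin patch could therefore collect it from nearby without any more entering the plane. That is how it behaves in fly follicle cells, and our script would turn such a pulse into a flat line by adding the gain to the matching loss. I need a small measurement on the myosin patch to set beside the cell-wide one.

Could I just shrink the outlines a little? For a patch of area fraction p, supplied evenly by the rest of the surface, a surrounding mask of fraction f keeps p(1 − f)/[f(1 − p)] of the swing. A quarter-cell patch in a three-quarter-cell mask leaves me one ninth. I have to go much smaller.

First I will center each cell on its centroid and average myosin over time. With the phosphatase channel hidden, I will fit a square inside the half-maximum contour of the brightest medial patch, avoiding junctions. It stays put relative to the cell, because chasing bright pixels could create a correlation. Only traveling pulses would need a moving region. There is no established size, so I will try a range on a few cells and make the smallest with a stable delay my rule.

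Next I will extract both channels from square and outline, correct bleaching, and divide by each trace's mean. The first local autocorrelation peak past zero is my period. The peak of corr[myosin(t), phosphatase(t + τ)] gives my delay, positive if phosphatase is later, and 360° × delay/period gives the phase. Then I will repeat this for the outlines. A local rhythm with a flat total points to redistribution, and a rhythm in both points to recruitment.

If it is redistribution, I should see the surroundings dim during pulses and the amplitude fall as I widen the square. I will also request inert-fluorophore movies to check contraction and focus effects, and antibody staining across pulse stages to check the endogenous protein.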